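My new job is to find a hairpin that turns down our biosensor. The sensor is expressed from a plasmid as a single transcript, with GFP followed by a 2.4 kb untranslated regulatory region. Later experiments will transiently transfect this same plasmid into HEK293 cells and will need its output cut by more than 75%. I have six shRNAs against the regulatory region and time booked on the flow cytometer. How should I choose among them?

A hairpin's measured knockdown can depend on the transcript that carries its site. With HIV-1 Gag, Pol and Env targets in transiently transfected HEK293 cells, most hairpins do worse on 1.5–3 kb inserts behind GFP than on pieces of about 500 bp. If my construct were a proxy for some other message, that would make me check a short fragment before rejecting candidates.

But the sensor is the thing I have to silence. Whatever its long tail does to knockdown during the screen, it will also do in the later experiments. A higher score on a trimmed version would describe a transcript we will never use, and might persuade me to pick a hairpin that cannot do the job.

So I will transfect the intact sensor with each hairpin and an untargeted red plasmid, include empty-vector and non-targeting controls, and read three independent transfections at 48 hours. After normalising green to red and to empty vector, I will choose the strongest hairpin above 75% on the full sensor that leaves red near the control level.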